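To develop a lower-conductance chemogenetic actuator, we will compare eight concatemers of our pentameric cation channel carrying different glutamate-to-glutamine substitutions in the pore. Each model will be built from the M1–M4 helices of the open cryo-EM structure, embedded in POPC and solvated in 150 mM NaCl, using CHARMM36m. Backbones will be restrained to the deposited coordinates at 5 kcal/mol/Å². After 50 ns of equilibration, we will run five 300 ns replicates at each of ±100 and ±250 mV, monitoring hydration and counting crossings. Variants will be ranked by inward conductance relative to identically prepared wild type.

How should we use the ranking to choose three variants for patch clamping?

The ranking's resolution will be set largely by the number of crossings. For illustration, a 50 pS channel passes about 47 ions in the pooled 1.5 microseconds at −100 mV and about 117 at −250 mV. A 10 pS variant passes only about 9 and 23. That should separate large reductions from small ones, but probably will not order neighbouring variants, especially if slow side-chain rearrangements add variation between replicates.

Omitting the extracellular and any intracellular domains risks misestimating absolute conductance. However, all the substitutions lie in the retained pore, and a shared series resistance would tend to compress differences without reversing them. Collapse of the truncated channel is unlikely with these restraints, and hydration monitoring will expose dewetting. The restraints also leave side chains free, so the main expected effect, weaker attraction of cations as charge is removed, should be captured.

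I am less confident about differences between variants with the same charge at different subunit positions, since these may depend on protonation or backbone adjustments that the models cannot make. High voltage could also mask a barrier, although the −100 mV runs provide a rough check. Expression and gating remain unknown, but patch clamping is already the right test for those.

Run the simulations as planned and treat the ranking as broad tiers, using inward conductance at −250 mV with uncertainty across replicates. Among variants that stay hydrated, measurably conduct and behave consistently at −100 mV, choose the one nearest your target conductance, one with a stronger reduction and one with a milder reduction. That spread gives you a good chance of bracketing the useful range even if the predicted effects are too large or too small.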